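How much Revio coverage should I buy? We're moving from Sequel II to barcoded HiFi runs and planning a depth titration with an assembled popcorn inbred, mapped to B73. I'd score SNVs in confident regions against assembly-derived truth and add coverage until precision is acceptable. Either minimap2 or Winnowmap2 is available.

Adding coverage assumes errors average out, but maize reads without one-to-one reference counterparts mismap into confident regions, so depth can hurt.

Take minimap2 first: against minimap2-built truth, Winnowmap2 has lower plant F1, despite tying in humans. Simulate 10-fold and 30-fold HiFi reads from your popcorn assembly. At each depth, map genome-wide with and without a filter requiring over half of each read to originate in one-to-one sequence. Score one chromosome. Restored precision identifies mismapping. In that case, try a closer reference or stricter mask, neither yet validated, and rescore before buying depth.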